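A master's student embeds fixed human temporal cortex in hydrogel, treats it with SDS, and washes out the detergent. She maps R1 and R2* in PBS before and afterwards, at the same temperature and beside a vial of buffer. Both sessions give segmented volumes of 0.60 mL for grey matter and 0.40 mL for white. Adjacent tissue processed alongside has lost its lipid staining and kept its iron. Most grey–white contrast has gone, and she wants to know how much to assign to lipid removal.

**Question 1. When does a simple before-and-after comparison exaggerate the role of lipids, and does that apply here?**

It does so when the treated tissue has expanded. SDS-cleared blocks can reach about three times their starting volume, and washing in PBS generally leaves them enlarged. The extra water dilutes whatever remains, so contrast fades for a second reason. Such blocks need another scan after shrinking in 47.5% 2,2′-thiodiethanol (TDE).

Her grey and white matter volumes, however, are each the same in both sessions. Neither compartment has been diluted by expansion, so she can compare the scans directly. TDE would add solvent effects with no volume change to undo.

**Question 2. How should she calculate the result?**

She should first check that the buffer vial gives matching rates in the two sessions. Next, she should draw corresponding grey and white matter regions, avoiding voxels that straddle their boundary or the block's surface. For each session, she calculates C = R(white) − R(grey). The fraction lost is then 1 − C(after)/C(baseline).

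She does this separately for R1 and R2*, since the two rates depend differently on tissue composition. Repeating the calculation over several pairs of regions will show how much the answer varies across the block.

**Question 3. What may she conclude?**

She can report each fraction as the contrast removed by treatment and reasonably attribute it mainly to lipid removal. The adjacent tissue supports that reading. Retained iron argues against iron loss as the cause of the R2* change, and absent lipid staining argues against incomplete extraction. She should make sure that the stained section includes deep white matter, which clears slowest. The figures remain estimates, since detergent can also remove some protein, but her two existing scans are sufficient for the comparison.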